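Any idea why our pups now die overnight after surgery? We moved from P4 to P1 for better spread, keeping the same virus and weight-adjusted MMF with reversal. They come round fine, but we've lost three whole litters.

My best bet is the MMF. Pups under about 48 hours old can wake normally and die 12 to 24 hours later, possibly from cardiorespiratory immaturity. Don't count on lower doses or extra nursing.

1. Stop using MMF at P1. To keep that age, agree a switch with your vet to isoflurane or brief hypothermia, with suitable analgesia.
2. Rule out rejection by returning pups warm, clean and rubbed in bedding, then checking at two and six hours and overnight. Limp pups in the nest suggest drugs, while lively but scattered ones suggest the dam and need fostering.
3. Consider injection injury if heads swell, and keep to 1 to 2 µL per ventricle, given slowly.

Overnight is too early for transgene toxicity. Try one litter with the new anaesthetic, injecting only half. If you keep MMF, wait until 48 to 72 hours after the last birth. The cutoff is approximate, so follow a few pups for 24 hours first, with P4 as your fallback.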